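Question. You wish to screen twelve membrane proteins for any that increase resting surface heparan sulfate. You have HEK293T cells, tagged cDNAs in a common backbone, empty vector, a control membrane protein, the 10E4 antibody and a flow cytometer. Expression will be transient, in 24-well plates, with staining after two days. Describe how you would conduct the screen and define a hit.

Model answer. The screen requires a preparatory step, DNA delivery, that touches the very surface being measured. Whenever preparation lowers a signal, a candidate that resists the lowering looks like one that raises it. Preparing all samples identically is no defence, since they need not respond identically.

Here the common cheap carrier, polyethylenimine (PEI), binds heparan sulfate proteoglycans and promotes their internalization. A protein opposing that loss could outscore both empty vector and the control protein at matched PEI doses, giving a false hit. Ephrin-B1 probably behaves this way, although whether any of these twelve does is unknown.

I would therefore deliver the plasmids with Lipofectamine, include untreated wells, and harvest everything together without trypsin. Because cationic lipids can also engage proteoglycans, I would first require empty-vector cells to stain like untreated ones, and try electroporation if they did not. A hit must exceed empty vector, the control protein and untreated cells across independent transfections. If PEI were run alongside, a candidate that scored only there, approaching the untreated level, would be listed as PEI-dependent and excluded from the hits.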